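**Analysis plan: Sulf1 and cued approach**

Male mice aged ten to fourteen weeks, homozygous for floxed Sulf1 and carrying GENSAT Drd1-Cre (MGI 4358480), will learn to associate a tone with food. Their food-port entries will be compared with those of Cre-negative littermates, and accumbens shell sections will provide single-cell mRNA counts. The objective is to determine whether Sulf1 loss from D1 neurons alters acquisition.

This pairing of allele and driver lowers Sulf1 signal below threshold in most D2 as well as most D1 neurons of the adult male shell. Genotype alone therefore cannot identify the responsible population. Conditional, Cre-negative and germline-null tissue, from three mice each, will be co-labeled in one batch for the deleted exons, Drd1 and Drd2. A blinded scorer will record positive fractions and dots per cell. Selectivity will require null-level D1 signal and control-level D2 signal. If both populations decline, no acquisition effect will be ascribed exclusively to D1 neurons.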